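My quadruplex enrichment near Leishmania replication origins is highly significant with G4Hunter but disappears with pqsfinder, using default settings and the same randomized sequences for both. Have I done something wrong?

Probably not. The programs measure different things. G4Hunter scores G-richness and G/C skew in a window without requiring four G-runs, whereas pqsfinder looks for four runs that could fold, allowing some bulges and mismatches. My best guess is that your origins lie near G-rich, strand-skewed sequence or simple repeats that G4Hunter rewards. That is plausible in Leishmania, which is GC-rich and has many repeats and polypyrimidine tracts.

First compare observed counts, expected counts and fold enrichment for each tool. Similar ratios with far fewer pqsfinder hits suggest limited power. Plenty of pqsfinder hits in both real and randomized sequences suggest that its default is too permissive for this background. Try G4Hunter at 1.2, 1.5 and 2.0, and pqsfinder at minimum scores of about 40, 52 and 70, searching both strands and merging overlaps identically.

Then inspect the hits unique to G4Hunter and repeat the analysis with simple repeats masked. Also compare against real non-origin regions matched for GC content, skew and genomic context, because shuffling destroys local skew, and origins often coincide with transcription boundaries or intergenic sequence. If you randomized across long regions, that can smooth away G-rich patches and inflate enrichment, so reshuffle within 1-kb windows, preserving dinucleotides. The right scale for Leishmania is uncertain, so check 200 bp too.

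If enrichment survives those controls, report it as predictor-dependent and show both results. If it vanishes, describe a compositional association. Published Leishmania major G4-seq data, or circular dichroism on a few disputed candidates, would help establish whether the sequences fold.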